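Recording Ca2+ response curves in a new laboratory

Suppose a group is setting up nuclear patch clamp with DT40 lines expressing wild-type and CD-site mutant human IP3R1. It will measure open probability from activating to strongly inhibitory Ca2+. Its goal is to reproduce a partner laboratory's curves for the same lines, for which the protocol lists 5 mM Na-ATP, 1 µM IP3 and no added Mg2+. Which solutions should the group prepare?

The group should prepare the partner's solutions, including the 5 mM Na-ATP.

That concentration is a hazard when the purpose is to decide whether a mutation weakens Ca2+ inhibition. It can give a defective CD-site mutant a normal falling curve, so such decisions should rest mainly on recordings at 100 µM Na-ATP. The purpose here, however, is to reproduce measurements made at 5 mM. Whatever high Na-ATP does to the channels is part of the result being reproduced. Dropping to 100 µM would move the activity peak from submicromolar Ca2+ to approximately 1–10 µM and create a disagreement even if both rigs worked perfectly.

Match the ATP salt, IP3, other ions, pH, temperature and voltage. Calculate free Ca2+ with ATP binding included, and measure it to confirm that each point corresponds to the reference concentration. Then record both lines at 5 mM Na-ATP and compare each curve with its counterpart from the partner laboratory.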